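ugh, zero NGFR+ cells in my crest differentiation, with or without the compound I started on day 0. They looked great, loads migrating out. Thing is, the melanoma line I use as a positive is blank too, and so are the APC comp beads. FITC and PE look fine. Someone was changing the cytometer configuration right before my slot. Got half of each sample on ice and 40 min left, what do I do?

Blank APC beads point to the red laser or detector configuration. Keep your samples on ice and dark while you test with beads.

1. Get core staff now if available. Restore the usual configuration and check that the red laser is on, with the right APC filter (about 660/20), voltage and laser delay.
2. Run QC beads. If they show red laser signal but your comp beads stay blank, suspect the antibody. Restain with another vial for 15 minutes.
3. Once APC works, run the melanoma control, then your samples.

If it isn't solved in ten minutes, switch cytometers. Failing that, fix in 2% PFA for 15 minutes, wash, and refrigerate in the dark for tomorrow. Your differentiation may well be fine.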